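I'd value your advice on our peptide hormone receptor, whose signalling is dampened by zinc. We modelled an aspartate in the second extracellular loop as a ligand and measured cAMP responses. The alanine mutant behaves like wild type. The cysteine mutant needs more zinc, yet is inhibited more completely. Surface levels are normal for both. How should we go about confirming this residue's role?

Such curves can arise when a model misplaces a loop: alanine removes nothing zinc needs, while cysteine creates a contact or changes what bound zinc does. Your cysteine result therefore can't validate the aspartate, nor could a modest lysine shift. Treat the contact as doubtful, though not excluded, since the remaining ligands might compensate. Rebuild the loop, test rival residues with alanine, and seek a zinc-bound structure before assigning anything. Evidence from different labs conflicts, so check this explanation against each candidate's mutant behaviour and distance from zinc.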